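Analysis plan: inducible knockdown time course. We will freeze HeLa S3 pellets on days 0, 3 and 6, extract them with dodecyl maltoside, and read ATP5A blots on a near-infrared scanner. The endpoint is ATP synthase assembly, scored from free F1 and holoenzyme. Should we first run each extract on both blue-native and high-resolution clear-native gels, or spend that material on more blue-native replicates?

We will run both gel types. Blue-native PAGE shows free F1 in some extracts of this kind, probably because Coomassie G-250 detaches it from Fo, and replication would only repeat any artefact. Equal protein from each extract will go through both methods, and we will calculate F1/(F1 + holoenzyme) from each ATP5A blot. Similar shares will point to the cells, or their freezing and extraction. A lower clear-native share will point to a blue-native artefact, in which case we will first try the complete clear-native method for scoring the time course.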